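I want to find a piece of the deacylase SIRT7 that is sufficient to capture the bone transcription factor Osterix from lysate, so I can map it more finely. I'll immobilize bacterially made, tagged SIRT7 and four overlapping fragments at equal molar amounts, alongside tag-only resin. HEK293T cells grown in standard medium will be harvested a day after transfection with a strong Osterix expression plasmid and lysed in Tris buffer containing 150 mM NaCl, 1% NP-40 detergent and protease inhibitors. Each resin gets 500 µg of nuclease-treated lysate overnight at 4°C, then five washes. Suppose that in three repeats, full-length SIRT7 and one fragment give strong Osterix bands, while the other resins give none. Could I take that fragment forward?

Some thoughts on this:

Osterix is a zinc finger protein and SIRT7 has basic regions that bind nucleic acids, so DNA or RNA could tether the two together. The lysate is nuclease-treated, however, which removes most of that opportunity. Another lysate protein could still bridge them, but the aim is a piece sufficient to capture Osterix from lysate, and that holds whether or not the contact is direct.

Could abundant Osterix simply stick to anything during an overnight incubation? If it were settling out or binding the beads or tag, it should also appear on the tag-only resin. If it clung to immobilized protein generally, I would expect it on the other three fragments, present at equal molar amounts. All four are blank in three repeats, while binding in physiological salt and 1% NP-40 survives five washes on the two positives. Overexpression does favor weak interactions by mass action, but that would matter for a claim about affinity or binding in bone cells, and neither is being made.

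Bacterial production raises the possibility that some fragments misfold or lack a mammalian modification. That could hide a second binding site, so the blank fragments needn't be irrelevant in the intact protein. It doesn't undo the sufficiency of the one that works. Truncation might expose an artificially sticky surface, but full-length SIRT7 captures Osterix too, making a shared binding region the simpler explanation.

I also wonder whether an enzyme would process its partner and let go. Sirtuins need NAD+, which is heavily diluted on lysis and isn't supplied in this buffer, and catalysis is slow at 4°C. In any case, turnover would weaken capture, and the supposed bands are strong.

Yes, I would take that fragment forward as planned. With that pattern in three repeats, I am confident it is sufficient to capture Osterix from lysate under these conditions, and it is a sound starting point for finer mapping.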